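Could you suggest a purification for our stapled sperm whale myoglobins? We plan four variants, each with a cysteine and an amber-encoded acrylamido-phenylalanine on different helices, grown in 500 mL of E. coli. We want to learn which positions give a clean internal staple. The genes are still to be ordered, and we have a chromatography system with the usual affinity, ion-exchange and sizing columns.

Bear in mind that you'll be judging each position by what survives the workup, and your protein is itself a reagent. A group meant to react within one molecule may also join two, and the balance can depend on how the material is prepared. A poor preparation then looks like a poor design.

For you, the tempting preparation is a C-terminal His tag with nickel resin, since it excludes chains that stop at the amber codon. With your electrophile in myoglobin, however, it gives variable amounts of dimers and oligomers, so you could reject a sound position. Tag histidines might attack the acrylamide, or the resin might crowd the chains together, but the cause is unknown and the evidence covers few sites.

Order the genes without a tag, because cleaving one off later may be too late. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and load the clarified lysate onto SP Sepharose Fast Flow. Elute with a gradient to 500 mM NaCl over 60 minutes at 1 mL/min, checking the fractions for truncated chains. Concentrate the pool on a 10 kDa filter and leave it overnight near pH 8.5 to help the remaining staples close. Only then compare your four positions.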